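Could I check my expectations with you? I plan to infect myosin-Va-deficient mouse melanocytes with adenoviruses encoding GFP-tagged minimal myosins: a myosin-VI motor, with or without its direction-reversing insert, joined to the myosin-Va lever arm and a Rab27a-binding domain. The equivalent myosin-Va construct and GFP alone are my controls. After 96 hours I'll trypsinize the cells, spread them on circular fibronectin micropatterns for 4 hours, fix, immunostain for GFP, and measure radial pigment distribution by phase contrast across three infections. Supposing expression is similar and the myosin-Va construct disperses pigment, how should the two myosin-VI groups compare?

Reversing a myosin's direction is a clean test on purified actin, where each filament has a defined polarity and nothing else moves the cargo. Applying it to cells assumes that the motor reaches its cargo, pulls effectively and meets tracks with some net orientation. Here, Rab27a remains on the melanosomes, and the myosin-Va rescue validates the targeting design. With its insert, myosin VI moves toward pointed ends, whereas removing the insert and attaching the myosin-Va lever gives barbed-end movement. That chimera is slower than myosin Va, but it has a high duty ratio, works in teams and has hours to cover tens of micrometres.

Track orientation is the less secure assumption. In a completely random network, either motor could spread pigment. However, actin growing at the cell periphery tends to point its barbed ends toward the membrane, and even a modest bias accumulates over many runs. A pointed-end motor would also have to overcome the microtubule-dependent clustering already present, so equal rescue is unlikely.

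Radial micropattern measurements rely on cells adopting a common outline, as well-spread fibroblasts and epithelial cells do. Melanocytes are dendritic, and the motors might alter their shape or actin, shifting pigment indirectly. To mimic rescue, though, this would have to move a perinuclear cluster across much of the cell radius, and do so differently for two nearly identical, melanosome-targeted constructs. Among cells that fill the disc, shape is largely fixed, so this is an unlikely explanation, although local filament rearrangement may accompany transport.

The two groups should therefore differ. The construct lacking the insert should disperse pigment, possibly less completely than myosin Va. The construct retaining it should leave pigment perinuclear, like GFP alone or somewhat more tightly clustered. That pattern would support dispersal by barbed-end-directed motor activity.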